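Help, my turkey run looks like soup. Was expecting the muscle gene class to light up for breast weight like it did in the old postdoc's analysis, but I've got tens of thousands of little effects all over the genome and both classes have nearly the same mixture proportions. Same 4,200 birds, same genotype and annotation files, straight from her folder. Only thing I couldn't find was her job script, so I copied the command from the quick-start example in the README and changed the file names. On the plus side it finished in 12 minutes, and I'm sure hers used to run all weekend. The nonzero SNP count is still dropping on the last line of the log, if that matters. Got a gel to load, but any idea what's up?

Your chain almost certainly stopped before it finished burning in. Quick-start examples are usually tiny demos, and 12 minutes with a still-falling SNP count fits that. The classes probably look alike because they haven't moved far from their shared starting values.

1. Search her output folder for a log, since the header often records the settings. Her methods text or the cluster's job history may also help.
2. Failing that, try 100,000 iterations with 50,000 burn-in, in three or four chains with different seeds and a fresh output folder. Scale the wall time from your 12 minute run, and add a margin.
3. Before submitting, check that your log reports both classes with the right SNP counts, and that the command enables separate mixture proportions for each. Confirm the phenotype column and covariates too, especially sex and hatch, since the README won't know about those.
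4. Afterwards, plot SNP count, heritability and class proportions. They should fluctuate around the same steady levels in every chain. If they're still drifting, run longer.

If the chains settle and it's still soup, check that the annotation matches the genotype SNP order, then ask her which priors she used. For now, launch the long run and go load your gel.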